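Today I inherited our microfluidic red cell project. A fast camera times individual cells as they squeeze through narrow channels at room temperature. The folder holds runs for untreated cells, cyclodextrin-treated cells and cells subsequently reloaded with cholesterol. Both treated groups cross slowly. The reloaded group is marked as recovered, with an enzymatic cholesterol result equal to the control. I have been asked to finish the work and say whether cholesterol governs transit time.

The word "recovered" rests on a lipid total alone. That total can be normal while the rim still lacks its cholesterol-enriched domains. This would happen during sample preparation, so using a chip does not protect me. I need to see where the domains are.

I will split fresh blood from each donor three ways, avoiding cold storage because it strips domains. Extracts of washed cells must show cholesterol going down and coming back without excess.

Alongside each chip run, I will make up the cholesterol reporter mCherry-D4 in medium with 1 mg/mL albumin and clear it for 10 minutes at 20,000 g. Filipin is out because it distorts cells. Live cells get 0.55 µM reporter in suspension for 25 minutes at 20 °C, then a gentle wash. Next come four minutes of attachment to poly-L-lysine, a medium change, four minutes of spreading and immediate confocal imaging. I must hold temperature and spreading steady. A separate attached aliquot gets 15 minutes in 0.75 µM BODIPY-sphingomyelin to reveal the central population.

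The deciding measurement is the number of rim and central domains on each visible face, since cells can fluoresce without having any. I will cross-check positions in uncoated chambers, where cells stay unspread. To earn "recovered", a sample must match controls in content, counts and rim domains as a fraction of all domains. Lacking a validated cutoff, I will fix margins first from control replicates.

If only content and the centre recover, that is what I will write, and slow transit will neither rule out cholesterol nor establish damage. Given normal haemolysis, volume and shape, I could then compare amount with arrangement. Disc shape, osmotic resistance and calcium cannot settle recovery.

The sparse evidence concerns filters and one reloading recipe, so my channels may respond differently. I cannot claim causation, exclude the reporter shifting domains, or extrapolate to 37 °C, where domains are fewer.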